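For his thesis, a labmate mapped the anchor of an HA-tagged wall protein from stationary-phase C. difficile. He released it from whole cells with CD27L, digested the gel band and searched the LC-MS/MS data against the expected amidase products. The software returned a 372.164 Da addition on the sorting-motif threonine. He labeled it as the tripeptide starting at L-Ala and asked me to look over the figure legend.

Redraw the stem provisionally with D-Glu first, meso-diaminopimelate second and D-Ala last, then check the fragment spectra. Whole-cell CD27L digests can yield anchors missing L-Ala, and your search offered only one of two orders with identical mass.

Add trimmed candidates, including the alanine-free form at +301.127 Da. The revised order predicts losses of 129.043 and 89.048 Da, plus y ions retaining 243.122 Da. Restore your original if losses of 71.037 and 200.080 Da support it instead. Either assignment needs several consistent ions that cannot come from the protein's own residues.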